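A layer of the host protein CPSF6 surrounds HIV-1 capsids in the nucleus, I read today, and keeps antibodies off. In T cells, good staining takes both a drug that dislodges it and, for unknown reasons, methanol.

I also read that clumped proteins can fail to enter detergent despite having a lipid anchor, probably because it is tucked inside. Guanidine unfolds them, but must be removed before the following enzyme test. Both methods have to expose the target before detecting it.

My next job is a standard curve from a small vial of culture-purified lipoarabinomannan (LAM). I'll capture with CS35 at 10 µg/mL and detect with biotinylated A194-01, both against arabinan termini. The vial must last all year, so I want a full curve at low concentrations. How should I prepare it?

I too am trusting one feature to be reachable, and whatever isn't will look missing. My equivalent of the coat or clump is probably succinate and other esters on the termini, so native LAM would respond weakly and drain the vial.

Neither displacement nor unfolding breaks an ester, but mild base does, and it brings saturation down about 8- to 10-fold in concentration with this pair. Losing the anchor's lipids would matter for direct coating, but I'm capturing. I'll try 0.25 N NaOH for two hours at 37 °C. As with guanidine, the reagent must then go, so I'll neutralize and desalt before comparing with native LAM at equal recovered carbohydrate.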